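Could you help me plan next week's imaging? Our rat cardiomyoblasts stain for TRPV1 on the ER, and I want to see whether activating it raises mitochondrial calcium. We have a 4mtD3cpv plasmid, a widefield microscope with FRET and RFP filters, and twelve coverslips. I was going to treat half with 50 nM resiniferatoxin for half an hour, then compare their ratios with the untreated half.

Your signal arises when calcium trickles from the ER and mitochondria capture some before SERCA pumps it back. The resulting rise is early and small, potentially too small for 4mtD3cpv even when that probe shows good ATP responses. By half an hour, expect a decrease instead. I would change the sensor, timing and dose.

1. Transfect the more sensitive mito-R-GECO1 48 hours ahead.
2. Use your RFP filters at room temperature, taking a frame every 5 seconds in calcium-free buffer with 1 mM EGTA.
3. After a baseline, add resiniferatoxin on the stage and follow it for several minutes. Work up to 10 µM, since nanomolar doses may not suffice for ER channels.
4. End with 1 µM ionomycin to verify the probe and remaining stores.
5. Subtract background, divide each cell's fluorescence change by its baseline, and count responders against time-matched vehicle.

Test specificity with 10 µM 5′-iodoresiniferatoxin, both before agonist and alone. This approach has had little validation, so also measure matrix pH, which can alter the red signal independently of calcium.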